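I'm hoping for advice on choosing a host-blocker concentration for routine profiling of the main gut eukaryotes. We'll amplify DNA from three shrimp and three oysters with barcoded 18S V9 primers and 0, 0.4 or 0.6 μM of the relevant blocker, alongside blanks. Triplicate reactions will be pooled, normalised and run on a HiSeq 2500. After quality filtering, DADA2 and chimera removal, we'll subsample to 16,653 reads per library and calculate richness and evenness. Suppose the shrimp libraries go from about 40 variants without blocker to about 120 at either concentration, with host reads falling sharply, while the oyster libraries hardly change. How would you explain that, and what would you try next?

I start from the fixed read budget. When shrimp sequences fill most of a library, few reads remain for gut organisms. Suppressing the host frees those reads, which explains the rise from 40 to 120 variants, and the matching results at both concentrations suggest a plateau.

Could 16,653 reads be too few? A variant making up 0.1% of a library would receive about 17 reads, so the main eukaryotes should be well covered once the host is suppressed. Very rare ones will be missed, but equal subsampling keeps the comparison fair for this purpose. More depth would not fix a blocker that leaves the host fraction unchanged.

I then ask what blocking relies on: host DNA must dominate, and the blocker must match it and outcompete the primer. Success in shrimp does not establish either condition in oysters. Their blocker may bind too weakly or mismatch the local stock. Alternatively, guts full of filtered plankton may yield few host reads to remove. The existing host fractions will distinguish these explanations, although I think weak blocking is likelier.

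I would use 0.4 μM for shrimp, provided the main taxa look similar at both concentrations. For oysters, if host reads remain high, I would check the blocker against the dominant host variants, then try an annealing gradient and roughly 1 to 4 μM blocker, with a mock community to detect collateral suppression. If that fails, I would redesign it or try a PNA clamp. If host reads are already low, I would omit it.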